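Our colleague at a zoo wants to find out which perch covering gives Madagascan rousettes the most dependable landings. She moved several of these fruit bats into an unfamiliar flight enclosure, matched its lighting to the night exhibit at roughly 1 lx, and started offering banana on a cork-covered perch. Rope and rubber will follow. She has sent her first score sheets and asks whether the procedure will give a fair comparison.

A landing appears on these sheets only when a bat both locates the perch and grips it. Large-eyed fruit bats probably learn locations mainly by sight, so under exhibit lighting a low score could mean that they never learned where to go. Cork, being first, could be blamed unfairly.

I would postpone the comparison and teach the route at about 28 lx. Secure the perch, mark its position, hang inaccessible banana elsewhere to control for scent, and allow free exploration until the bats feed. Follow with releases from different spots and three-minute breaks after landings. Once an animal lands on 80% of releases for two days in a row, return to exhibit lighting and train until it repeats that achievement. Count landings after circling, noting direct arrivals separately. Only then compare coverings, always at the marked position.

I am borrowing from limited experience with Egyptian fruit bats, and this species may differ. Check that scores recover after dimming in a few individuals before scheduling the rest.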